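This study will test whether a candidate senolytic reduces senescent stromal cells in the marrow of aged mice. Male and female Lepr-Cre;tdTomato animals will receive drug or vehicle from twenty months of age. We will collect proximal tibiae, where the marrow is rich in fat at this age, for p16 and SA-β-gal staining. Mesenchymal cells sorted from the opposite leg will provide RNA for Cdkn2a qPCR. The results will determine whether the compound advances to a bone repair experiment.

The primary endpoint will be the marker-positive fraction of tomato-positive, LepR-positive, perilipin-negative cells. A pooled tomato count is unsuitable because adipocytes inherit the label, so a drug that merely reduced fat could appear to clear senescent stroma. Adipocytes dominate these markers after repeated marrow injury. Their contribution in aging is uncertain and will be measured in the vehicle group.

Each marker will be imaged with perilipin and LepR. A blinded reader will resolve nuclear ownership in confocal stacks and designate every tomato cell as stromal, adipocytic or other. For each class in each animal, we will report cells per marrow area, positives divided by class size, and positives divided by all positive tomato cells. Treatment comparisons will be stratified by sex, since females may accumulate more fat.

Fewer adipocytes with stable positive fractions will be interpreted as a compositional effect. A stromal effect will require a fall in the primary endpoint. The qPCR will be supporting information only, because sorting yields mixed cells depleted of mature adipocytes. Colony formation and osteogenic differentiation will assess function independently.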